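When an outcome takes several steps, evidence that the first is in place tends to exaggerate it.

In gene correction, a fluorescent reporter with its own promoter can light up many cells that make almost none of the corrective protein. The reporter's promoter possibly suppresses the one driving the repaired gene.

Likewise, antiviral particles that compete with influenza can be plentiful yet suppress it poorly. Probably many lack the interfering RNA that does the work, while still registering in the count. Each assay establishes presence and leaves performance open.

**Practice problem**

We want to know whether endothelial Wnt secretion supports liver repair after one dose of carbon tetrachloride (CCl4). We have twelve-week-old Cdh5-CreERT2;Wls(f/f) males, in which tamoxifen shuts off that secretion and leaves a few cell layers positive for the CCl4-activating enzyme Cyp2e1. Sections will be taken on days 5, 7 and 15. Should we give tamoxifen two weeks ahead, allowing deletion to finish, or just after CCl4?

The first schedule trusts leftover staining to deliver an injury, although a component can be detectable without accomplishing anything.

| Case | Visible sign | Outcome needed |
|---|---|---|
| Gene correction | Fluorescence | Corrective protein |
| Antiviral | Particle count | Suppression |
| Liver | Cyp2e1 stain | Cell death |

Staining overpredicts damage here. Mice deleted beforehand can show no detectable injury, leaving no repair to study. Too little CCl4 activation is a possible, untested reason. Other liver zonation mutants have reduced or unchanged injury, so a narrow band doesn't guarantee protection either, and each genotype needs measuring.

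A better assay alone cannot supply the missing lesion, so choose the second schedule. Give CCl4 on day 0, then tamoxifen on three consecutive days. Include identically treated Cre-only mice and both genotypes without CCl4. Attribute later differences to repair only if the serum injury markers ALT and AST rise similarly on day 2 and histology agrees.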